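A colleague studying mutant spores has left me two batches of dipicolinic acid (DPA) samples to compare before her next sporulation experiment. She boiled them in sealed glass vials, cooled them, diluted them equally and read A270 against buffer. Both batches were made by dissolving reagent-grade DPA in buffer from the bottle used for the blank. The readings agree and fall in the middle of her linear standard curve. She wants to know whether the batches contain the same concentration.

Is there any reason to distrust the match? There would be if these were spore extracts. Spores can contribute other material that absorbs at 270 nm, sometimes enough for a nearly DPA-free preparation to read high before boiling and resemble wild type afterward. In that setting I would subtract a separate unboiled control for each preparation and confirm the answer with terbium fluorescence.

These vials, though, hold only purchased DPA and buffer. No spores or culture medium went into them, so there is no biological background to differ between batches. The blank already accounts for everything except the compound I want to measure. An unboiled aliquot would contain the same dissolved DPA, and subtracting it would simply erase my signal. Terbium has no ambiguity to resolve here.

I will use her readings as they stand. For each vial, concentration = (A270 − intercept) / slope of the standard curve, multiplied by the dilution factor. Since the dilutions were equal and the values lie within the linear range, I can tell her the batches match to the precision of the measurement.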